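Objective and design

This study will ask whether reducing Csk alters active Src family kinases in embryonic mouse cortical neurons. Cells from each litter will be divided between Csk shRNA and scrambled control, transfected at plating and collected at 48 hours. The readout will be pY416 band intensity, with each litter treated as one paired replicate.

Primary analysis

The endpoint will be surface pull-down pY416 divided by input pY416. Csk knockdown raises this share while barely affecting whole lysates, so an input-only endpoint would invite a false conclusion of no effect.

Intact cultures will be surface-biotinylated, quenched and lysed without SDS to retain bound kinases. Input will be withdrawn before streptavidin capture, and both fractions will share a membrane. Labeling, capture and loaded proportions will be held constant. Ratios will be compared within litters. Because joint increases cancel in a ratio, both component signals will also be reported.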